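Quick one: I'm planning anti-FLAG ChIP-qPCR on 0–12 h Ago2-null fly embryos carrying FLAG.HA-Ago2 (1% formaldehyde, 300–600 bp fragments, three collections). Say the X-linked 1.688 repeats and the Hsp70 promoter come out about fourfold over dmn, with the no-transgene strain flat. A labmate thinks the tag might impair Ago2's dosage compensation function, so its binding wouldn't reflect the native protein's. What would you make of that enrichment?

I'd read it as real association of Ago2 with the 1.688 repeats and the Hsp70 promoter, provided the fourfold holds across your three collections after normalising to input.

The flat no-transgene strain shows that the signal depends on the tagged protein, so it isn't just the antibody or beads picking up repetitive or open chromatin. Input normalisation takes care of repeat copy number, and dmn sets your baseline.

For your labmate's worry to overturn that, the tag would have to send Ago2 to sites the native protein doesn't occupy. FLAG.HA is a short peptide with no DNA-binding activity, and Argonautes generally tolerate it at the usual N-terminal position, away from the guide-binding and catalytic domains. A targeting defect would most likely weaken your enrichment, while a defect in a later step of dosage compensation would leave the protein at its usual sites. Neither readily produces a false positive.

Go ahead as planned, and report about fourfold enrichment of tagged Ago2 at both targets in mixed-sex 0–12 h embryos.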